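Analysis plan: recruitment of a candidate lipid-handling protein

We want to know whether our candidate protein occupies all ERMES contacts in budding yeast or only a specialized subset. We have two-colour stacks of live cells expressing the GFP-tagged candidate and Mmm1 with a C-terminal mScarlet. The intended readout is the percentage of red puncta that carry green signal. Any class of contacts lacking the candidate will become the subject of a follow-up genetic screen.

First establish that each punctum in the denominator lies on a mitochondrion. Reimage with a blue matrix marker, preferably moving the red tag to endogenous Mdm12, and retain puncta overlapping or adjoining mitochondria within a slice. Then divide candidate-positive retained puncta by all retained puncta, reporting exclusions and the share of cells affected.

Around 25% of cells with C-terminally tagged Mmm1 harbour puncta separate from mitochondria and other ERMES subunits, although total counts can seem normal. These could masquerade as candidate-free contacts and launch a screen for a class that does not exist.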